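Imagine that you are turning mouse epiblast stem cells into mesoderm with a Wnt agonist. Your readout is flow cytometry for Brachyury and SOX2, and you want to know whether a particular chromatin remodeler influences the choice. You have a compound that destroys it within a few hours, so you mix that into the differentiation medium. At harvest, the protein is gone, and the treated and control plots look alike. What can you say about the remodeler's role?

You can say very little so far. Your blot describes the end of the experiment, and the choice may have been made at its beginning. Perhaps leftover protein did the job in those first hours. Perhaps the chromatin it had arranged outlasted it. We cannot tell which, but either could hide a real requirement.

So get the protein out before the signal arrives. Give compound or vehicle a day early, in maintenance medium. When you add the agonist, verify depletion in a sister well, then keep dosing until harvest. If you worry that the extra day disturbs the stem cells, stain that well for pluripotency factors.

Next, ask two separate questions. How late can treatment begin? Start it on day −1, 0, 1 or 2, always continuing to the end. How soon can it stop? Start everything on day −1, wash out on successive days, and check that the protein returns. Score both markers together against continuous treatment.

A day's lead is only a starting guess for these mouse cells. Add longer and shorter leads to find what they need.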